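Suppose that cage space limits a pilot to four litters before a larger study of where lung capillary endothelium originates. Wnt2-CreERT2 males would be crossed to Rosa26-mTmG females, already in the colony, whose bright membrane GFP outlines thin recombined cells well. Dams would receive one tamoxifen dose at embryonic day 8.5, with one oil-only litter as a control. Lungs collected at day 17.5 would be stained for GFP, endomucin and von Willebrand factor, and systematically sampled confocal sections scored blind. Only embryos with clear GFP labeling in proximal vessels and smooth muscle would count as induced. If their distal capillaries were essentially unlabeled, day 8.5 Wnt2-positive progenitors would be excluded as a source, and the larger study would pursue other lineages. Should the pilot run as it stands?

The pilot's decisive outcome is a negative one. If day 8.5 Wnt2-positive progenitors make no capillary endothelium, induced embryos should show green proximal vessels and smooth muscle beside unlabeled capillaries. What needs weighing is whether a real contribution could give the same picture.

Overlooking thin cells is unlikely with membrane GFP, endomucin staining and blind, systematic confocal sampling. Growth cannot dilute the label, because recombination is inherited. Three treated litters should yield roughly ten Cre carriers if the sires are heterozygous, enough to see a substantial contribution provided its founders were marked.

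That proviso is less secure. The brightness of mTmG describes cells after recombination and says nothing about how readily they recombine. This reporter needs more Cre activity than sensitive alleles such as Ai14, and a single tamoxifen dose supplies only a brief pulse, scaled to each cell's Wnt2 expression. Strongly expressing progenitors could therefore be marked while weakly expressing ones are mostly missed.

Requiring proximal labeling would answer this if proximal and distal cells came from one uniformly expressing pool. But whether they share a pool is part of the question. The criterion proves that tamoxifen worked in the most responsive cells, and an embryo could pass it while a weakly Wnt2-positive capillary source went unmarked. The oil litter tests only for unwanted labeling. Such a source is a possibility rather than a finding, but this design cannot distinguish it from no contribution, and the larger study would abandon the lineage on that basis.

A more sensitive reporter would reduce this risk without adding litters. Its main drawback, recombination without tamoxifen, is what the planned oil control measures, and the delay in obtaining females is small beside a misdirected study.

I would not run the pilot as it stands. I recommend the same four litters with Ai14 females, scoring tdTomato in place of GFP. If capillaries remain unlabeled despite extensive proximal labeling, these progenitors are unlikely to be a major source, and pursuing other lineages would be justified.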